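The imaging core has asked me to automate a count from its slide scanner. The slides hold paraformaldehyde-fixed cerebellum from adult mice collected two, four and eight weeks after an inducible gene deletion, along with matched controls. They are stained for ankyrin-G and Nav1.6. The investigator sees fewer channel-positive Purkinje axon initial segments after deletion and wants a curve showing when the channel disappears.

Ordinarily I would segment on ankyrin-G and apply one Nav1.6 threshold throughout, but that treats every unstained segment as lacking channel. Paraformaldehyde or a poor antibody can conceal Nav1.6, and I cannot assume equal concealment across genotypes or time points. The scanner could give me a reproducible curve for a loss that never happened.

I will therefore request new tissue, starting with the time point that looks worst. It needs perfusion and overnight postfixation in 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Glyoxal does not rescue every antibody, so we must also find one that lights up virtually all control segments.

My masks should come from Kv1.2, which marks the pinceau wrapped around each segment. Ankyrin-G would feed the software a thicket of granule layer profiles. Once I have seen pinceaux in every group, I will output 100 × Nav1.6-positive segments / Kv1.2-located segments per mouse.

I will build the time course only if the deficit persists. Until then, I won't describe the channel as lost or even diminished.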